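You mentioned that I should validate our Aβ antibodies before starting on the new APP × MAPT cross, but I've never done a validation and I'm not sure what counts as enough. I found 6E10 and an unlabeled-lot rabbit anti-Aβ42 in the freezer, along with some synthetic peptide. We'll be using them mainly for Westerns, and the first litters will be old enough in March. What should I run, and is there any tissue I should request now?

For Westerns, enough means showing that each antibody detects Aβ at the expected size, gives signal in positive brain but not negative brain, and responds proportionally over your loading range. That should take two or three weeks.

Request tissue now: frozen cortex or hemibrains from about three old, plaque-bearing mice of the APP parent line, plus matched non-transgenics and the MAPT parent line. Add APP and MAPT mice at your planned study age to test realistic sensitivity and background. App knockout brain is useful if available, especially for the rabbit antibody, which may recognize mouse Aβ. Ask for unfixed, snap-frozen tissue.

Start with the peptide, checking that it's human Aβ42, and buy Aβ40 if you don't have it. Load roughly 0.1, 1, 10 and 50 ng of each on a Tris-tricine gel, transfer to 0.2 µm nitrocellulose and boil the membrane in PBS for five minutes. Try both antibodies at 1:1,000 on separate blots. 6E10 should detect both peptides near 4 kDa, whereas the rabbit antibody should detect only Aβ42. Higher peptide bands are common aggregates.

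Next, run 20 to 50 µg of each brain extract, using the extraction you plan for the study, with a twofold dilution series of a positive sample and a secondary-only blot. Expect 6E10 to detect APP near 100 kDa and C99 near 12 to 14 kDa too. An APP C-terminal antibody helps distinguish C99 from supposed oligomers. Bands near 25 and 50 kDa with anti-mouse secondary alone are endogenous IgG. If peptide works but brain shows no monomer, try a formic acid extract of the pellet or immunoprecipitate first.

Check the MAPT-only lane near 55 kDa, where 6E10 may cross-react with human tau and mimic a 56 kDa Aβ oligomer. This is unconfirmed and may not occur in your line, but non-transgenics can't reveal it. If a band appears there and needs the primary antibody, compare it with a total human tau blot and exclude the matching band in the cross from Aβ totals until identified. Keep this lane when you blot the cross, since a blank only reassures you if it contains at least as much tau as your samples.

I'd give the rabbit antibody one attempt, then replace it with a documented Aβ42-specific monoclonal if it fails or there isn't enough for the whole study, since you can't reorder that lot. Finally, freeze aliquots of a positive extract to run on every future gel, and save the uncropped validation images for reviewers.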